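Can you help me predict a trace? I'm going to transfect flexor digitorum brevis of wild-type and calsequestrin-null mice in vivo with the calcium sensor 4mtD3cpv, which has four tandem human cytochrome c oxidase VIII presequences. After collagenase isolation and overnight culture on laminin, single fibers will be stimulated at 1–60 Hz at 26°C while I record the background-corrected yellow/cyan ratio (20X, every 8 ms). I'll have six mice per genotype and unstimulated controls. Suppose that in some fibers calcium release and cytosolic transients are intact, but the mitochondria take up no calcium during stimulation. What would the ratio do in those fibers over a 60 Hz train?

The ratio reports calcium wherever the sensor sits, so the first consideration is whether some of it lies outside the matrix. Cytosolic sensor would respond to the intact transients, and unstimulated controls would not expose this. However, mimicking normal uptake would require a substantial share of the fluorescence to be mistargeted. Four tandem presequences are used precisely to make import efficient, and the days of expression after in vivo transfection allow time for it. Sensor in the matrix is shielded by the inner membrane, however close the release sites are. A small residue is possible, and appreciable mistargeting would show as diffuse or nuclear fluorescence in place of the banded mitochondrial pattern.

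A stimulated fiber also differs from a resting one because it contracts. Shortening and defocusing change both channels nearly proportionally, so they largely cancel in the ratio. Cancellation is imperfect if the channels are misregistered or the signal barely exceeds background, but a bright fiber measured over a broad region at 20X should show only small deflections.

Matrix pH would not cancel, because the yellow acceptor is more acid-sensitive than the cyan donor. However, cpVenus has a pKa near 6 and the matrix is near pH 7.8, so the modest shifts expected during a brief train should have little effect.

The ratio in those fibers should therefore stay essentially flat at its prestimulus value throughout the 60 Hz train, in either genotype. There may be small movement blips at onset and relaxation, but the rise and slow recovery seen in fibers that take up calcium should be absent.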